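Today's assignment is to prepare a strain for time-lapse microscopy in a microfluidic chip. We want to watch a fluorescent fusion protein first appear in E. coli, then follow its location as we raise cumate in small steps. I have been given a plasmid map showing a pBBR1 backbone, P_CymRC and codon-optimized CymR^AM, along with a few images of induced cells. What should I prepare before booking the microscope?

I need dark starting cells and room between doses. On pBBR1, this repressor's S110G and A171V substitutions work against both, raising basal expression and compressing the titration range. I will restore both Ser110 and Ala171 while retaining P_CymRC and the codon-optimized cassette, which should leak less than either the evolved or the canonical circuit. Evidence covers only one backbone in two species, so I will compare all three in our strain, from solvent alone to about 200 µM cumate, and blot uninduced cells before trusting a dark image.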